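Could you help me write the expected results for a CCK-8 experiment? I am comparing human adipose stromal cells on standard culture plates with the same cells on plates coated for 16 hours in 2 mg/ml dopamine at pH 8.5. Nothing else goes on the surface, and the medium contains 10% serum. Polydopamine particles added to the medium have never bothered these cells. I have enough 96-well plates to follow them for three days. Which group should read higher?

Predict that the coated wells will lead for about half a day and then trail from 24 to 72 hours. Your plates are already a good growth surface, so the benefit of extra adhesion is soon overtaken by slower division. The cells should keep multiplying, with normal individual activity. Your experience with particles does not rule this out, because the slowdown depends on contact with the coating.

1. Seed no more than about 4,000 cells per well, so that crowding does not hide a difference.
2. Measure at 6, 24, 48 and 72 hours, and express each blank-corrected result relative to uncoated wells of the same age. This is the essential comparison.
3. Convert DNA content to cell number and calculate signal per cell. Similar values with a smaller total indicate fewer cells.
4. Stain for Ki67 or label with EdU to test for reduced proliferation.
5. Incubate fresh and already colored reagent on cell-free coatings to detect interference.

Published findings are inconsistent, so use a pilot to establish the direction and size of the gap in your cells.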